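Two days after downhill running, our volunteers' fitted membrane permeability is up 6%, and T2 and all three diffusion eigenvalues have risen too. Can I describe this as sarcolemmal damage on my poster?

Not on these data alone. Fitted permeability is sqrt(D0/(4*tau)), so if D0 is tied to axial diffusivity and tau is constrained, it rises with axial diffusivity even when membranes are unchanged. It is also noisy, and extra fluid could easily shift it by 6%. Higher T2 with all three eigenvalues raised points to oedema, which can occur with or without membrane damage.

I'd write: "T2 and diffusivities increased 48 hours after downhill running, consistent with exercise-induced oedema. Apparent membrane permeability rose by 6%, which may reflect the higher diffusivity." Add the confidence interval.

Before printing, compare that change with your scan-rescan variation or a little-loaded muscle in the same images. Refit with each visit's D0 calibrated from free fits to region-averaged radial diffusivity, since axial diffusivity itself probably sets it too high. Even a surviving rise wouldn't establish damage. Raised creatine kinase or myoglobin in stored blood would support membrane leakage, though direct evidence needs histology.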